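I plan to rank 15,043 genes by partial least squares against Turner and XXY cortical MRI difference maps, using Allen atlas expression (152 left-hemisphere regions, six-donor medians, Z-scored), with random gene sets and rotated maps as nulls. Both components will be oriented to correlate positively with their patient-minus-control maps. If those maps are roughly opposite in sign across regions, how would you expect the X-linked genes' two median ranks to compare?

With a single response map, each gene's weight on the first PLS component is proportional to the covariance between its expression and that map. Reversing the map, while keeping the component positively correlated with it, reverses every weight. A gene at rank r then moves to 15,044 minus r, and any gene set's median does likewise.

If the conclusion proved wrong despite satisfactory nulls, the place to look would be the expression matrix, which both nulls take as given. One atypical donor might have distorted it. However, a median across six donors resists a single outlier, except in sparsely sampled regions, and shifting the median of several hundred X-linked genes would require a coordinated distortion aligned with the MRI pattern. That is unlikely. Even then, both analyses would share the distortion, so it would alter the size or direction of the enrichment while preserving the reversal.

The shared matrix does leave room for a mistake of interpretation. Opposite rankings follow from opposite maps for any gene set, so they are not two independent confirmations of an X-dosage mechanism. Evidence that X-linked genes are special must come from their displacement relative to the nulls.

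The two median ranks should therefore lie on opposite sides of the midpoint, 7,522, at roughly equal distances, summing to about 15,044. A median of 6,500 in Turner would imply about 8,500 in XXY, with the symmetry loosening as the maps become less exactly opposed. Which is higher, and whether either departs appreciably from the midpoint, depends on the data.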